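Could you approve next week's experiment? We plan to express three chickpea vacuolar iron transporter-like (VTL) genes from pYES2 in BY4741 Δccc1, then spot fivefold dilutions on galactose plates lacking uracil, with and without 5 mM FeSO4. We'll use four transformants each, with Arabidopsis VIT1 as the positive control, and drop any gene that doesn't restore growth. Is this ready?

You would be discarding genes on the word of a single host strain. Rescue depends on the recipient's genome as well as the introduced protein, and replicates that share that genome can all miss the same activity.

Your recipient is BY4741, in which some VTLs show no rescue although they partially restore growth in DY150, a W303 derivative. The evidence is limited and the reason unknown, but you could throw away a working chickpea transporter. Good growth with VIT1 wouldn't guarantee that weaker activity is visible.

Make one change before starting: obtain DY150 Δccc1 and its wild-type parent. Put empty vector into both, and VIT1 and the candidates into the mutant. Keep your plates as planned, and score against the empty-vector mutant. If you run BY4741 while waiting, retest every negative in DY150 before dropping the gene.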